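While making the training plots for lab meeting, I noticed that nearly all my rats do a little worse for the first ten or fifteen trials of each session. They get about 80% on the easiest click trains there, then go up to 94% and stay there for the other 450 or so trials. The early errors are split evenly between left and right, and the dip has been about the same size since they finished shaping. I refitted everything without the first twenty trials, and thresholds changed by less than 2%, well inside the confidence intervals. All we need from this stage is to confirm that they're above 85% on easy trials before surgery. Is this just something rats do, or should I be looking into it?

Yes, this is just something rats do. A brief, stable warm-up dip with no side bias is common, and your refit shows that it doesn't affect your thresholds. Even counting those trials, they average about 93 to 94% on easy click trains, comfortably above your criterion.

I'd keep all trials in the criterion calculation, confirm that each rat clears 85%, and go ahead with surgery. If you later want to exclude the first twenty trials from recording or manipulation analyses, set that rule now and apply it to every session.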